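You might pronounce the yeast complex CORVET dead when it fails to link artificial membranes. But the customary membrane recipe suits a less demanding relative, and CORVET needs much more of one signalling lipid.

You might likewise decide that bacteria shed no vesicles, because gold labelling outlines the cells beautifully in the electron microscope and shows few blebs around them. Such tiny objects probably collect too little metal. Both tests suit an easy subject and turn a difficult one into a zero.

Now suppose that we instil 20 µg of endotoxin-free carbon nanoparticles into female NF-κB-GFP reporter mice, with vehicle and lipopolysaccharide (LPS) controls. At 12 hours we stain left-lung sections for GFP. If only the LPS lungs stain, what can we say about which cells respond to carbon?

Again an easy subject vouches for the test, and anything below its threshold will read as nothing. LPS is our well-outlined bacterium, and the carbon response is our vesicle, so we risk dismissing cells that respond.

Indeed, carbon can inflame a lung while every cell type stays blank, probably because staining is too insensitive. We can exclude none of them. Adding carbon, as we would add lipid, changes the question, so change the readout. Purify type II epithelial cells and macrophages, and measure Cxcl1, Cxcl5, Tnf and Nfkbia by qPCR in at least four independent preparations. Call a population responsive when several targets rise reproducibly over vehicle, with or without GFP.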